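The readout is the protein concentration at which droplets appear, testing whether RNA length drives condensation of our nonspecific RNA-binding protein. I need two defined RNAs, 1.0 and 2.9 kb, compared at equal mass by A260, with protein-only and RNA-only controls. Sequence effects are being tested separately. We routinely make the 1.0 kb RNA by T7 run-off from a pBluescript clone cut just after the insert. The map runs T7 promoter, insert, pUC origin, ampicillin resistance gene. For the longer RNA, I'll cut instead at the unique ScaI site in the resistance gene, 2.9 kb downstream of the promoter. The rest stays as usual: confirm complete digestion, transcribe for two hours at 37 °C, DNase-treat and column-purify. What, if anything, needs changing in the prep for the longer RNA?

The comparison depends on each tube containing RNA of its stated length, yet A260 counts nucleotides regardless of the chains they belong to. A mixture of shorter products can give the same reading as pure 2.9 kb RNA, and a cleanup column retains both.

The new cut itself is reasonable. ScaI leaves blunt ends, avoiding the spurious initiation associated with 3′ overhangs, and confirming digestion addresses overlong products from uncut plasmid. T7 polymerase readily makes 2.9 kb in a two-hour reaction, and the effect of added sequence on condensation is being tested separately.

That sequence also has to be transcribed, however. The routine template ends before the backbone, whereas the new one takes the polymerase through the whole pUC origin. The origin encodes the replication primer RNA II and, on the opposite strand, the small regulator RNA I, which ends in an intrinsic terminator. Travelling from the insert through the origin towards the resistance gene, the polymerase runs in the RNA I direction and meets that hairpin and U-rich tract in their working orientation. T7 polymerase can stop at bacterial terminators of this kind, usually incompletely. From the approximate map positions, this would give a product a little over 2 kb alongside the intended run-off.

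The fraction terminating under these conditions is unmeasured, but nothing in the usual workflow would detect or remove it. Complete digestion and a good yield would both look reassuring, and success with the 1.0 kb RNA says nothing about this stretch. A substantial shorter fraction would lower the average length and raise the number of molecules per microgram, potentially shifting the droplet threshold through the very variable being tested. Neither the protein-only nor the RNA-only control would expose that.

The ScaI template can stay, but the prep needs size selection. Isolate the 2.9 kb band from a denaturing gel before quantifying by A260, and put the 1.0 kb RNA through the same purification and refolding so that handling does not differ with length.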